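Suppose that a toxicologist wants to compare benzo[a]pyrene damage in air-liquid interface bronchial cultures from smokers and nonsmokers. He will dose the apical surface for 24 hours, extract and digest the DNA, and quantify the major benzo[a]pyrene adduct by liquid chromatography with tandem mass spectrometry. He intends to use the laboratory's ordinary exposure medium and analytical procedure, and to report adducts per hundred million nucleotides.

**1. When does measuring benzo[a]pyrene damage in these cultures call for an adjusted recipe?**

It does when the readout is alkaline CometChip. That assay detects bulky adducts indirectly, using hydroxyurea and cytarabine to stall their repair at the strand-break stage. The monolayer amounts, 1 mM and 10 µM, elevate damage in vehicle-treated air-liquid interface bronchial cultures, so they are lowered to 0.25 mM and 2.5 µM.

**2. Which detail determines whether that applies to him?**

His instrument is a mass spectrometer, which measures the modified nucleoside itself. He has no need to convert adducts into breaks, so his procedure contains no repair inhibitors to reduce. Adding them would only disturb the repair that helps set the adduct levels he wants to compare.

**3. How should he proceed?**

He should expose cultures from each donor to benzo[a]pyrene or vehicle in the ordinary medium, quantify the adduct against an isotope-labeled internal standard and normalize to the amount of DNA analyzed. His plan suits the question, and he should carry it out unchanged.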